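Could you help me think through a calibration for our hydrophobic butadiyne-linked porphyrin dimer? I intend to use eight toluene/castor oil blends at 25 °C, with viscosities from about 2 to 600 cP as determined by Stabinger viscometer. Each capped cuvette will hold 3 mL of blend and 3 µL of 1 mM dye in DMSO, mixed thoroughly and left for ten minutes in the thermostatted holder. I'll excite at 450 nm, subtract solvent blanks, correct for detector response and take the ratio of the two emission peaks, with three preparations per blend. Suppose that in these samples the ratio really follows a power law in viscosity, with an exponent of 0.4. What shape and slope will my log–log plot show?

I'll start with what differs between the liquid in the viscometer and the liquid in the cuvette. The cuvette also contains 3 µL of DMSO in 3 mL, or 0.1% by volume, and about 1 µM dye. I can't assume that the DMSO cancels just because every sample receives it. It should barely affect a 2 cP blend, whose viscosity is close to its own, but it will thin the 600 cP blend, so it could tilt the line.

For a rough size, logarithmic mixing gives a change of 0.001 × ln(600/2), or about 0.6%, at the viscous end. Even if I triple that for non-ideal mixing, the ratio moves by less than 1% and the slope by about 0.001. To shift the slope from 0.40 to 0.38, I would need the top viscosity to be wrong by about 25%, which this little DMSO will not do.

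The blends also differ optically, since castor oil can absorb and fluoresce under blue excitation and has a different refractive index from toluene. Blank subtraction deals with the background, while attenuation of the excitation light and changes in collection efficiency scale both peaks almost equally. Reabsorption of the shorter-wavelength peak would not cancel within a ratio, but at a fixed 1 µM it should be modest and similar across blends, mainly shifting the intercept. Any solvent effect on the dye itself is already included in the power law you have supposed.

I expect a straight line with a slope of about 0.4 when you plot log ratio against log viscosity, taking the shorter-wavelength twisted peak over the longer-wavelength planar peak. Inverting the ratio gives −0.4. From 2 to 600 cP, the ratio should change by 300^0.4, or about 9.8-fold, which is almost exactly one log unit.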